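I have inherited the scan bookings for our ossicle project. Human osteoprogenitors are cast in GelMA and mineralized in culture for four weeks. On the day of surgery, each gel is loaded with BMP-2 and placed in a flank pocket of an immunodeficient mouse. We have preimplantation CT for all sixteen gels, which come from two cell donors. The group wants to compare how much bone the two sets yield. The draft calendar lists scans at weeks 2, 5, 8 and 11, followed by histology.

Before I confirm these dates, I should ask whether there will be anything to measure at week 11. Precultured hydrogels placed under mouse skin without an osteoinductive factor can show mineral for about three weeks and then lose it from around week 5. The evidence for that timing is limited, but with such implants I would bring the endpoint forward.

Our gels receive BMP-2 at surgery. That supplies the signal for bone formation at this site, and I can reasonably expect bone to be present at eleven weeks. An early harvest would only cut short the process we want to measure. I will keep the calendar and proceed as usual.

1. I will record the BMP-2 dose and lot, keep them the same for both donors, and balance the donors across animals and surgery days.

2. I will scan at weeks 2, 5, 8 and 11 with the settings used before implantation, calibrating against a hydroxyapatite phantom.

3. I will code the files to hide the donor and segment every scan at one fixed density threshold.

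4. For each implant, I will multiply mineralized volume by mean mineral density to obtain mineral content. I will report that alongside the change from its own baseline, since the gels may have started with different amounts.

5. I will compare the two sets at week 11, showing individual values and accounting for any implants that share a mouse. The earlier scans will describe the course of growth.

6. After the last scan, I will section the explants and look for trabecular bone and marrow, because CT density alone does not establish that tissue is bone.

Mouse cells may contribute to the new tissue, so I will include a human-specific stain if we want to say which cells built it. The bookings can go in as drafted.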